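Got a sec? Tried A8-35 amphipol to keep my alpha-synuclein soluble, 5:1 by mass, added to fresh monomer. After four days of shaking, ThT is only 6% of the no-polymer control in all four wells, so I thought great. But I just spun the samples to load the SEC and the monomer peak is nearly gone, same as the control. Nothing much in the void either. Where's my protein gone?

Most likely it's in the pellet, as fibrils that ThT is missing. Amphipol added to monomer can leave fibrils growing with little signal, possibly by coating them and blocking the dye. That's unproven for A8-35 and synuclein, so check before claiming inhibition.

1. Run uncentrifuged sample, supernatant and pellet on SDS-PAGE beside starting monomer. Dissolve the pellet in 8 M urea first.
2. If it's pelleted, compare both samples and polymer alone by TEM to distinguish fibrils from amorphous material. Add A8-35 to control fibrils too. An immediate ThT drop means interference, but no drop doesn't exclude coating during growth. Check the buffer, since A8-35 precipitates with acidic pH or divalent cations.
3. If it's in the supernatant, suspect complexes eluting elsewhere or sticking to the filter or column. Inject a fresh mixture for comparison.
4. If it's in neither, rinse the wells with SDS to recover adsorbed protein.

Next time, try several polymer ratios and score soluble protein by gel.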